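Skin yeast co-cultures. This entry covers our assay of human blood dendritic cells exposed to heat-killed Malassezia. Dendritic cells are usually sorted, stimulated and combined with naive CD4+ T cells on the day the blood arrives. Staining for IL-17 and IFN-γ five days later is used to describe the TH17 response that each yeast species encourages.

1. Run 3 h and 48 h priming side by side, with unstimulated controls. Same-day mixing can outrun dectin-1-driven TGF-β activation and flip the apparent phenotype toward IFN-γ.
2. Put active TGF-β1 (20 ng/ml) into duplicate 3 h co-cultures to test whether its absence is responsible.
3. Score double positives as a share of IL-17+ cells. If both interventions lower it substantially, do not call co-production characteristic of that yeast.
4. Sample active TGF-β over time using reporter cells, because timings borrowed from monocyte-derived cells and Candida may not hold here.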